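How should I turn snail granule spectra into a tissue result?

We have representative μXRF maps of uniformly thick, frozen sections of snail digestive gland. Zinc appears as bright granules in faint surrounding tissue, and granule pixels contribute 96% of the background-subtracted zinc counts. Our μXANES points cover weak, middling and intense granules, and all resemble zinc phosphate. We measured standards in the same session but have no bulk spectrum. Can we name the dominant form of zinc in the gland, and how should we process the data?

Yes, you can. Point spectra give a distorted picture when they come only from enriched locations while much of the metal lies in tissue too dilute to measure. In that situation, even matching spectra on and off the granules would prove little, and you would need a bulk spectrum for comparison. Your granules, however, carry 96% of the zinc signal, and you sampled across their intensity range. You have measured the pool that matters, so ordinary fitting will answer the question.

1. Put the sample and reference spectra on the same energy scale, using the calibration from your session.

2. Compare successive scans for beam-induced changes, and inspect the most intense granules for flattening caused by self-absorption. Correct or exclude affected scans, then merge the repeats.

3. Subtract the pre-edge baseline and normalize each spectrum to its edge step, treating samples and standards alike.

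4. Fit each granule as a linear combination of plausible standards, with nonnegative fractions. Keep an extra component only if it clearly improves the fit, and look at the residuals.

5. Average the fitted fractions within the weak, middling and intense groups. Combine those averages according to each group's share of the granule zinc counts. This gives f, the phosphate-like fraction of granule zinc.

6. Convert that to a tissue figure. The overall fraction lies between 0.96 × f and 0.96 × f + 0.04. Whatever binds the remaining zinc can therefore move the answer by only four percentage points, which is less than typical fitting uncertainty.

7. Report the fraction, its uncertainty and the share of zinc in granules.

If the fits bear out the resemblance you see, you can write that zinc in the gland occurs mainly in a phosphate-like form within granules. You need no further beam time to support that statement.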